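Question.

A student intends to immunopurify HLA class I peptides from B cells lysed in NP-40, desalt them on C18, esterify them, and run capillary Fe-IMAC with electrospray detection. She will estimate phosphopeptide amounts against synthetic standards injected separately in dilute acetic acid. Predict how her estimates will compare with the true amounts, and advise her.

Model answer. Her samples have a processing history that her standards lack. Whenever accompanying substances dampen a response, clean calibrants escape and samples read low. Sheep nasal extracts, for example, can inhibit PCR so strongly that diluting them uncovers more mycoplasma carriers.

Here, detergent and polymers carried through C18 probably dampen ionisation, and C18 can also lose hydrophilic peptides. She is likely to underestimate amounts and miss rare species.

She should substitute a hydrophilic interaction (HILIC) tip, loaded in buffered 90% acetonitrile and eluted with 50% acetonitrile/0.2% acetic acid. Because the evidence is limited, she should check recovery with standards spiked before cleanup. Benzonase with 2 mM MgCl₂ at lysis prevents DNA from clogging the capillary, and two esterification rounds of only 15 minutes limit side products.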